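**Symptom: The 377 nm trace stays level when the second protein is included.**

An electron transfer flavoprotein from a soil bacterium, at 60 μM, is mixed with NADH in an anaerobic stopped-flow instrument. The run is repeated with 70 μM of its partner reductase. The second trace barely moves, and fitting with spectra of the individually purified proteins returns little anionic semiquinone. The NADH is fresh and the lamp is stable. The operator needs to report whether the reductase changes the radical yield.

**Likely cause:** The references came from separate proteins, but this reaction contains enough reductase to bind all the flavoprotein. Bound semiquinone may absorb less, even when more of it forms. Fitting handles NADH consumption and hydroquinone formation, but it cannot correct a reference that no longer applies. The concentration missed is ΔA/(Δε × path length), so losing 0.05 absorbance over 1 cm hides about 8 μM at a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹.

**Test the optics.**

1. Titrate oxygen-free flavoprotein with dithionite to its maximum at 377 nm.
2. Without further reductant, combine it with reductase at working concentrations. Overlay the result on the sum of the individual spectra, corrected for dilution.
3. Repeat by stopped flow. Suspect binding if absorbance falls quickly while the reductase stays unreduced. Rule out radical loss by electron paramagnetic resonance (EPR).

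**Count the radicals.**

4. Build an EPR calibration from the double integrals of frozen 5–80 μM semiquinone standards, keeping conditions identical and nonsaturating. Use an independent spin standard unless conversion is complete.
5. Quantify matched frozen endpoints with and without reductase. Run resting protein for background. The product should be roughly 13–15 G wide, so leave much narrower signals out.
6. Compare with 2 × fractional decay of the 650 nm band × flavoprotein concentration. This assumes that all the protein initially forms the hydroquinone–NAD⁺ complex, each decay produces two radicals, and no other acceptor takes electrons.

**What to report:** Take both the yield and the reductase's effect from EPR. If the controls agree, say that semiquinone accumulated and an absorbance decrease on binding helped conceal it. Do not attribute the whole cancellation to binding or infer rates from endpoints.

This behavior is documented for only one protein pair. If your overlays coincide for every relevant redox state, the standard fit remains valid.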